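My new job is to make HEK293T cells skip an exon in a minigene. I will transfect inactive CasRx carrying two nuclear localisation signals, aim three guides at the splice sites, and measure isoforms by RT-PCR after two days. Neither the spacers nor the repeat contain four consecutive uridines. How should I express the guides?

Early termination is the familiar worry with a polymerase III promoter, but these guides lack the uridine runs that cause it.

What makes me pause is that an RNA can be abundant and still absent from the place where it acts. Something similar befalls a chloroplast membrane protein in unlit leaf cells, where it can linger in the organelle's fluid. Cas13 guides made from U6 mostly stay in the nucleus, which undermines jobs such as blocking translation and is the reason for exporting them with a U1 cassette.

That trouble requires a target on the far side of the nuclear envelope. Splicing happens inside it, and my CasRx is sent there too. Guide, protein and pre-mRNA will share a compartment.

I will use ordinary U6 plasmids, with each 23-nucleotide spacer after the direct repeat, and compare exon skipping with a non-targeting guide.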